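Why should DNA carrying no therapeutic gene slow a mouse's tumour? Empty plasmid purified from bacteria can do so despite passing an endotoxin test. Detergent extraction largely removes the activity, so an immune-stimulating contaminant is probably responsible. A quality test covers only what it detects, and the rest depends on how the material was made.

**Exercise**

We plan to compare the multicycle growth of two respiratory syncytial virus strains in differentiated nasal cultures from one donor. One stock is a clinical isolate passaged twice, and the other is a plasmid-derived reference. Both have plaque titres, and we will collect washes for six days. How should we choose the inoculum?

**Solution**

These materials reach us by different routes, with one assay vouching for both. Anything that it overlooks may differ between them and be mistaken for a property of the strain. Plaque counts, like the endotoxin test, have a blind spot: defective particles that hinder intact virus. The isolate could therefore be wrongly ranked lower. Detergent would destroy this virus, so we vary the dose instead.

With influenza, a passaged isolate can trail a rescued virus at 0.01 and 0.1 infectious units per cell, yet match it at 0.001, probably through such interference. For our virus this is a suspicion to test. Use all three doses in one culture batch, with at least three inserts each, and make 0.001 primary. If that fails to infect every insert, raise it about threefold for both strains. Provisionally assign any deficit confined to higher doses to the stock.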